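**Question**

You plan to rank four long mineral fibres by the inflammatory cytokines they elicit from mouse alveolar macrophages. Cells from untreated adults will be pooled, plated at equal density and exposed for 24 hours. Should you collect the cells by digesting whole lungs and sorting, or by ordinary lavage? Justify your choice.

**Model answer**

Variation among donors is no obstacle, because every fibre meets the same pool.

Lavage recovers only part of a population, and partial recovery distorts comparisons when it varies with the thing being compared. Removing fat with hexane, for example, depletes an extract's ceramides while sparing its phospholipids. In mice that have aspirated long mineral fibres, lavage can understate inflammation and reverse a ranking, possibly because congested regions release few cells. Those experiments need histology of unlavaged lungs too.

Such a bias requires the fibre to act before collection. These donors are untreated, so no fibre can influence which cells emerge. Use ordinary lavage, washing three times with 0.8 mL of cold saline, then pool, plate and expose the cells as planned.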